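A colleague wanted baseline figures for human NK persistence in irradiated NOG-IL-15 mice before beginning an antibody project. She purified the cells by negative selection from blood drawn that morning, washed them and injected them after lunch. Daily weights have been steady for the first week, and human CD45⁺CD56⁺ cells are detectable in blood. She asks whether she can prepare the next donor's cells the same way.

Her procedure is sound. Rapid weight loss is a concern when NK cells enter irradiated IL-15 transgenic mice still highly activated from expansion on feeders and cytokines. Such cells should first be washed and cultured without cytokines for two to four days. Hers went from donor to mouse on the same day with no stimulation, so there is no culture-induced activation to subside. Holding them without cytokines would only cost cells. She should repeat the preparation unchanged, continue daily weighing under approved humane endpoints, and measure persistence at about three weeks.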